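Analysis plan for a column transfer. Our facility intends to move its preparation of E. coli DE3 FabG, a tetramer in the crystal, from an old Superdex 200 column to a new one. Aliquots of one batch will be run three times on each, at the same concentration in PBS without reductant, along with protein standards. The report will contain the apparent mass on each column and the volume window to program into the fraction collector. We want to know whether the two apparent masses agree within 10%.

The analysis will use conventional column calibration. That would be inadequate for assigning stoichiometry, since unreduced DE3 FabG is mainly a hexamer, dependent on a Cys167 disulfide, that elutes like the tetramer. Such a claim would call for gels with and without reductant and for direct mass measurements. This report, however, contains only apparent masses and a collection window. Both describe elution itself and hold whatever particles make up the peak.

For each standard, we will calculate Kav = (Ve − V0)/(Vt − V0), where Ve is the elution volume, V0 the void volume and Vt the bed volume. We will fit Kav against the logarithm of mass separately for each column, read off FabG's apparent mass in every run, and average the three values. The difference between the columns will be expressed as a percentage of the old column's mean, and the results will be headed "apparent mass".

If the difference is within 10%, we will adopt the new column and set the collector to span its FabG peak.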